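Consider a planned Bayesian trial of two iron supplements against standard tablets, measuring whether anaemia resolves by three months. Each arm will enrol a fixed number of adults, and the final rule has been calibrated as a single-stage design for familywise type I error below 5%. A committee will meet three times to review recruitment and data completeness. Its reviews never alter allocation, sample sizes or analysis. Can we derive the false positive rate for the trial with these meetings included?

The probability of a false positive is determined by the distribution of the final data and the rule applied to them. We can therefore answer by following how those data arise.

First, suppose that all three treatments resolve anaemia with the same probability p. With n independent patients in each arm, the success counts X0, X1 and X2 are independent binomial variables with parameters n and p.

Second, each count combines with its prior to give a posterior. Because the priors, margin and decision rule are fixed, the three counts determine the conclusion. Write D(x0, x1, x2) = 1 when either new supplement is declared superior, and 0 otherwise.

Third, let b(x) be the binomial probability of x successes among n patients. Familywise error is the sum of D(x0, x1, x2) × b(x0) × b(x1) × b(x2) over all possible triples. A single-stage simulation estimates exactly this sum by drawing triples and averaging D.

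Fourth, ask whether an interim review changes any term. It would if outcomes determined which arms kept recruiting, because arm sizes would then depend on early results and the fixed binomial weights would no longer apply. Dropping by expected loss does this, and it raises familywise error in a simulated three-arm Bayesian design even with an unchanged total and final rule. Such a trial needs simulating with dropping included, and a larger first stage if it misses its target.

Fifth, apply that question to this committee. Its meetings leave n, allocation and analysis untouched. Every triple has the same probability as before and leads to the same conclusion, so the sum is identical. Repeating the argument with unequal resolution probabilities shows that power is identical too.

The original calibration is thus the calibration of the trial as it will be run. Report that error rate and hold all three meetings as planned.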